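When does a second result count as new evidence?

Cell biologists time protein export by freeing tethered cargo with biotin. After long starvation, that cargo can lag while other assays look normal, possibly because release slows. More cargoes on that tether cannot settle it.

Protein engineers may find one mutation in every winning clone and assume that it helps. Yet the winners can descend from one variant that dominated before selection, possibly through a bottleneck. In both cases, apparently separate results have one source.

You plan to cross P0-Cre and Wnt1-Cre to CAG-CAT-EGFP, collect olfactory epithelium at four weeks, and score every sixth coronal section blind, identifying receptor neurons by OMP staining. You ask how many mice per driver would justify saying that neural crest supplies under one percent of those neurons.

Your crosses share a readout, and replication only repeats whatever that misses. The reporter is your tether, and the drivers are your related winners, so more mice could make you surer of a false zero.

CAG-CAT-EGFP can leave postnatal receptor neurons unlabelled with either driver while marking their neighbours, whereas P0-Cre with ROSA26-lacZ labels a subset. Laboratories differ, so check before fixing numbers. Add ROSA26-lacZ crosses, and detect both reporters with antibodies. Cross each reporter to a germline Cre, requiring nearly all OMP-positive cells to be labelled at four weeks, and confirm that it recombines at the stage when your drivers act. Then size the study around a reporter that passes.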